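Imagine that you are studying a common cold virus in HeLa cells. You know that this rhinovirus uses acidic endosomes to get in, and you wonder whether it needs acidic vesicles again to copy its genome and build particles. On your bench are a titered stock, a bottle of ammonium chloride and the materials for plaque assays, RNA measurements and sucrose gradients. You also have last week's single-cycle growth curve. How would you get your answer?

Most of us would let the virus enter, add the drug and leave it until harvest, wrongly assuming that this tests every stage in between. Yield can come out normal that way, while the identical dose introduced during exponential growth cuts titer, RNA and new capsids. Perhaps cells adjust to long exposure, or perhaps a sudden pH shift does its own damage. We don't know which, or how commonly it happens.

So take out your growth curve and mark five times: just after entry, before the steep part, in its middle, at its end and on the plateau. Begin treating a different dish at each. Crowd extra dishes around the steep part, because in a twelve-hour cycle, being two hours late could lose the effect. Change control media in parallel, harvest together, and graph log10(treated/control) against starting time.

A dip shows you a drug-sensitive window. To connect it with acidity, measure vesicle pH and try bafilomycin. You earn the word "dispensable" only when the graph stays near zero and the vesicles really were neutralized.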